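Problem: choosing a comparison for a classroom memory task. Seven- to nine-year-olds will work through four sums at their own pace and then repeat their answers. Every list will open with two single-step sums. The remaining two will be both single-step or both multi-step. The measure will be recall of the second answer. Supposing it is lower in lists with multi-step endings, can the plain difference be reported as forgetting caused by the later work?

What to check: Look at whether the answers being compared come from sums of different lengths. Children of this age remember the result of a multi-step sum less well than that of a short one. When a fixed mix of sums is shuffled and every answer is analysed, short-sum answers tend to receive the longer waits, and their advantage can conceal forgetting.

What applies here: The scored answer always comes from a single-step sum in second place, and the sum before it is single-step too. Neither condition contributes any long-sum answers to the measure. Poor recall of the multi-step answers themselves never enters the score, so there is no imbalance in own length to correct.

Action: Mark the second answer as recalled if it matches what the child originally said. For each child, subtract the proportion recalled with multi-step endings from the proportion recalled with single-step endings. Run the ordinary paired comparison, and report the mean difference and its confidence interval as the forgetting produced by the longer later work.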